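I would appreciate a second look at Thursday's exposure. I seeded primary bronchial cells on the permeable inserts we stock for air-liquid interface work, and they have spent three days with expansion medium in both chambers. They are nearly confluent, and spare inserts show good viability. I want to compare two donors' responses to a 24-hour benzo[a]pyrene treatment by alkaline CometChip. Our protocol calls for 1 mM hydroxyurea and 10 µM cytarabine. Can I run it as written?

Tail DNA measured with repair inhibitors includes any damage that the inhibitors themselves cause, and that contribution depends on the state of the culture. After bronchial cells differentiate at an air-liquid interface, your recipe raises vehicle damage enough to warrant titrating down around 0.25 mM hydroxyurea and 2.5 µM cytarabine. Yours have spent three days submerged in expansion medium. They are still undifferentiated monolayers, so go ahead with 1 mM and 10 µM.

Give each donor vehicle and your normal monolayer dose series, both with and without inhibitors, for the full 24 hours. Harvest promptly and distribute both donors across each chip. Take the median percent tail DNA per insert, subtract the vehicle value for the same donor and arm, and compare the resulting curves.

Keep your routine baseline and cytotoxicity checks, and measure CYP1A1 induction, since donors can differ in how they activate benzo[a]pyrene. An increase found mainly with inhibitors supports excision repair of the damage, although it does not identify the adduct.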